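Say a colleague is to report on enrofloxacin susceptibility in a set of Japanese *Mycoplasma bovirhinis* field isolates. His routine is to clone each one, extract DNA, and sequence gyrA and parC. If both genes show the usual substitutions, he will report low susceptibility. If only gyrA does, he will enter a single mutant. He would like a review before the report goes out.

His routine will miss about half of the double mutants. Most Japanese isolates carry parC′, a divergent homolog of parC, and the Ser80 change often lies only there. Combined with a GyrA Ser83 change, it goes with high enrofloxacin MICs, however clean the wild-type parC trace looks.

He should return to his extracts, amplify parC′ with its own primers, and sequence it as a third target. The report should then predict low susceptibility for every isolate with a GyrA Ser83 change plus a Ser80 change in either ParC or ParC′.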